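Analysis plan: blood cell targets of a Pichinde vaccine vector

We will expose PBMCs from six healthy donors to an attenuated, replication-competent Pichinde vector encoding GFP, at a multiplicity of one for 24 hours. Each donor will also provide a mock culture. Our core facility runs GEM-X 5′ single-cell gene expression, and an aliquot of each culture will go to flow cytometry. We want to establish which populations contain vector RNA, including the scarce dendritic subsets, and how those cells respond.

Libraries will be made with the supplied oligo-dT primer, unchanged. Pichinde RNAs have no poly(A) tails, which might seem to require custom primers, but the standard kit captures them readily. Internal priming is a possible, unproven explanation. The essential change is to the reference, because alignment to human sequences alone leaves vector reads uncounted.

1. We will enrich HLA-DR-positive cells before loading. Even so, 3,000 cells may include only dozens of each rare dendritic subset.
2. We will sequence to at least 30,000 reads per cell.
3. We will append the vector's NP, GP, L, Z and GFP coding sequences to the human reference as annotated genes, and align every sample to it, including mocks.
4. A cell will be positive if any vector gene is detected. For each donor and cell type, we will divide positive cells by total cells. Depth-normalized NP expression among positives will be reported separately, since frequency and load can diverge.
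5. We will confirm that mocks are negative and that signal concentrates in monocytes and dendritic cells. We expect roughly a third of monocytes to be positive, and about one percent of lymphocytes or fewer.
6. Because mocks cannot reveal ambient vector RNA, we will inspect empty droplets and lymphocytes from exposed cultures, and raise the threshold if their background is appreciable.
7. Within each cell type, we will compare host expression among positive, exposed negative and mock cells.

Custom primers will be considered only if vector counts stay poor while flow cytometry shows clear GFP expression.

Absolute sensitivity is unknown, and equivalence to virus-specific primers has not been established in droplets. We will therefore report the fraction of cells with detectable vector RNA, noting that some infections may be missed and that a positive cell need not be productively infected.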